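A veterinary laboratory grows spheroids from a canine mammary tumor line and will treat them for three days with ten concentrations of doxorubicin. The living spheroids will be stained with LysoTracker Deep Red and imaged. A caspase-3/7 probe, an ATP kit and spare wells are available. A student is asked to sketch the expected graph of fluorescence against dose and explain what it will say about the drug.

Treat total Deep Red fluorescence as a measure of living tissue, and draw it falling with dose alongside ATP.

**1. Doxorubicin can induce senescence, so why not draw a peak?**

Senescent cells can stain brightly, but in spheroids this dye collects in the living outer layers. Total signal is area multiplied by mean intensity. Arrest raises the mean only slightly while leaving the spheroid smaller than controls, so the product falls. Draw one descending sigmoid if arrest and killing overlap. If they are well separated, draw a modest drop followed by a larger one. The midpoint can lie severalfold below that for caspase activation or disintegration.

**2. How should the student obtain the curve?**

Keep spheroids below about 450 µm to avoid spontaneous apoptotic cores, and measure pretreatment ATP in spare wells. Add the caspase probe with the drug. After treatment, add 20 nM Deep Red and follow uptake to fix a reading time, expecting a plateau to begin around eight hours.

Record total fluorescence, mean fluorescence, area and roundness, calculated as perimeter²/(4π × area). An index climbing above one helps distinguish disintegration from growth. Then measure ATP in the same wells. Normalize to vehicle, and estimate each phase's EC50 halfway between its local maximum and minimum.

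**3. What can the student conclude from a decline?**

It indicates less viable tissue, through either arrest or killing. Find the dose where final ATP equals pretreatment ATP, and tentatively call effects below it cytostatic and those above it cytotoxic. Small, intact spheroids with preserved brightness and little caspase signal suggest arrest, while dimming with caspase activation suggests killing.

The evidence is limited to short treatments of prostate cancer models, so check that the canine Deep Red and ATP EC50 values agree within about twofold. Longer exposures, drugs acting on lysosomes and other LysoTracker variants could behave differently.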